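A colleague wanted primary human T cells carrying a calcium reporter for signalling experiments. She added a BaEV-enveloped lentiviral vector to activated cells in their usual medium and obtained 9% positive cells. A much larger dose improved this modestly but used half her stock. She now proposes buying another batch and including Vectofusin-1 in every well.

Before buying anything, she should try more viscous medium. In NK cells, this raises BaEV transduction about fivefold or more without apparent toxicity, beating enhancers and making them redundant. The envelope's receptor apparently must be present, as it is on activated T cells. She should calibrate methylcellulose at 37°C, set the final mixture to 3 centipoise, omit Vectofusin-1 and wash after 24 hours. Overshooting loses some benefit. Evidence in T cells is preliminary, so she should compare unthickened medium with 2, 3 and 5 centipoise, counting live reporter-positive cells nine days later.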